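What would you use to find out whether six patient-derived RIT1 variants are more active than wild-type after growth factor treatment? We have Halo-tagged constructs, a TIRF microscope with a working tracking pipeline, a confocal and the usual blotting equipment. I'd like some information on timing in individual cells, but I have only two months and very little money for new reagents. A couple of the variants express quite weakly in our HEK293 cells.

I would use a phospho-ERK time course as the main assay, then add a live ERK reporter for timing. Tracking is harder to interpret because stalling does not necessarily mean activity.

Starve cells for four hours or overnight, add a submaximal EGF dose (start near 1 ng/mL), and blot phospho-ERK, total ERK and Halo at 0, 5, 15, 30 and 60 minutes in three independent experiments. Include Halo alone, wild-type and, if available, Q79L or M90I. Watch the late points, since variants may mainly prolong the response.

For timing, get ERK-KTR from Addgene or a neighbor and image it on the confocal every two minutes for an hour, with a nuclear stain. Label Halo and compare cells of matched brightness, which rescues weak expressers that a blot would underestimate. Phospho-ERK immunofluorescence is the fallback. Also titrate wild-type DNA down to match them, because RIT1 abundance itself affects signaling, and some disease variants act by escaping LZTR1-mediated degradation.

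Allow three weeks for blots and reporter setup, three for imaging and two for repeats. ERK measures downstream output, so if you need evidence of GTP loading, add an RGL3 effector pulldown for the best one or two variants.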